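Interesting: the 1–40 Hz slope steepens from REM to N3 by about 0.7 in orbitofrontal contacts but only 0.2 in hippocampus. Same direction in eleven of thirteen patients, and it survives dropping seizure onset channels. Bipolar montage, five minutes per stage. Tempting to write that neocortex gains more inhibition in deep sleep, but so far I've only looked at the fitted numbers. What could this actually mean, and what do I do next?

The regional difference may well be real, but my first bet is a shifting spectral bend, or knee, and I wouldn't claim inhibition yet. That interpretation rests largely on modeling and data at higher frequencies, around 30–70 Hz, and is indirect even there.

Plot each patient's REM and N3 spectra for both regions on log-log axes, with the fits overlaid. That should separate most of these possibilities:

- The knee is moving. In intracranial spectra it tends to drop from REM to N3 while the exponent above it barely changes. That puts more of your range on the falling portion and steepens a straight-line fit. Fit a knee model, check that it suits each region and stage, and compare knee frequency, knee^(1/exponent), and exponent separately. Flag knees outside your fitted range.

- Slow waves are tilting the fit. They are especially large frontally and lift the low end in N3. If the spectra diverge mainly below 4 Hz, refit over 5–40 Hz and see how much of the difference remains, though this also shrinks a knee effect.

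- Hippocampal activity is masking a change. Slow REM rhythms, sharp waves and interictal spikes all alter the slope, and spikes occur outside the onset zone too. Reject epochs with spikes and model the peaks explicitly.

- The high end is contaminated. Eye muscle activity can flatten orbitofrontal REM spectra, while a noise floor can compress changes in low-amplitude channels. Compare REM with and without eye movements, and look for flat tails.

Next, test the stage by region interaction directly, using one difference of differences per patient or a mixed model with contacts nested within patients. If the spectra bend, make knee frequency the main outcome. Look at the absolute exponents too, since hippocampus may already be steep in REM. Repeating this on another five minutes from a different sleep cycle is a cheap replication.

If the effect survives these checks and appears in the knee-model exponent, inhibition belongs in the discussion alongside down states and synaptic timescales. A 30–45 Hz slope is no substitute, as it can order the stages differently. If the effect vanishes, report the knee or slow-wave difference. For now, you can write that "steepening of the 1–40 Hz straight-line fit from REM to N3 was greater in orbitofrontal cortex than in hippocampus."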